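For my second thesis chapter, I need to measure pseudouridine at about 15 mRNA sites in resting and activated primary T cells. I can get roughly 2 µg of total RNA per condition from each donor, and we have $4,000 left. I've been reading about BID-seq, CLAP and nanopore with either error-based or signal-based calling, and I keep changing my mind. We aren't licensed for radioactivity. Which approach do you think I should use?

I'd use BID-seq chemistry with targeted amplicon sequencing. It suits your input, needs no radioactivity, and gives deep coverage of 15 sites across several donors within budget.

1. Pilot on cell line RNA, including a known rRNA site. Check your targets first, because deletions within runs of U are hard to assign.
2. Treat about 500 ng of DNase-treated total RNA per sample following the published BID-seq conditions, keeping an equal untreated aliquot and the rest in reserve.
3. Reverse transcribe with SuperScript IV, since the deletion signature depends on the enzyme. Keep amplicons around 80 to 120 bases, as treatment fragments RNA.
4. Pool indexed amplicons on a shared Illumina run, aiming for a few thousand reads each. Add UMIs if possible, because scarce transcripts may supply few molecules.
5. Compare background-corrected deletion rates in four to six donors, processing each resting and activated pair together. Absolute occupancy needs modified and unmodified standards for each sequence context, so buy those only for your best hits.

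CLAP can be run without radioactivity and is useful for confirming two or three sites, but is laborious for 15. Either nanopore approach would give thin coverage of many targets and exhaust your budget after a few samples. I'd choose it, with signal-based calling and an unmodified RNA control, only if you needed isoform information or linkage between sites. Error-based calling relies on U-to-C miscalls, which are often weak or absent with the current RNA004 chemistry. That may not hold at every site, so check yours against standards if you go that way.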